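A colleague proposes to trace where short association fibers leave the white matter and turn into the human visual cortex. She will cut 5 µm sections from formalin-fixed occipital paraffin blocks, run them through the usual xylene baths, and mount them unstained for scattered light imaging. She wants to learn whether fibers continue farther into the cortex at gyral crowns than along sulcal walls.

Put the scan ahead of the xylene baths, using a shorter exposure to suit the bright wax. At least some sections like hers reveal orientations on both sides of the gray-white border in paraffin, but only on the white side once dewaxed. Her fibers could then seem to stop exactly where she hopes to follow them. Adding H&E or Luxol fast blue brings back some cortical orientations, so stained slides are a fallback, although gaps may remain. For her unstained tracing, she should image the waxed slides first and send them to histology afterward.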